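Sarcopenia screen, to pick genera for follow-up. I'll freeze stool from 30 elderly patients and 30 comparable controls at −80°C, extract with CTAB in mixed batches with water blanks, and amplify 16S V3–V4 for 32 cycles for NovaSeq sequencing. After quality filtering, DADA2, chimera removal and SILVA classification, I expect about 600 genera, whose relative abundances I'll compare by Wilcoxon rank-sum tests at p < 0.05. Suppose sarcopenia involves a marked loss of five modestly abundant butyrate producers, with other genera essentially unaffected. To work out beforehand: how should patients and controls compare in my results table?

The signal begins as fewer cells of five genera in patients' stool. Freezing preserves their DNA, but extraction may leave some behind, because many butyrate producers have tough walls and CTAB without bead beating can lyse them incompletely. Amplification for 32 cycles adds bias and chimeras. With mixed batches, these distortions fall on both groups alike, so they would erase a marked loss only if those genera dropped near the detection limit. That is unlikely for modestly abundant taxa.

The reads next become proportions, so the share lost by five genera is redistributed among all the others. If they fall from a combined 5% to 1%, everything else rises by about 4% of its own value. This is negligible beside the severalfold variation between people and should create few extra hits.

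Finally, the proportions become about 600 separate tests, of which about 595 concern unaffected genera. At p < 0.05, up to about 30 of these are expected to pass by chance. Many genera will occur in too few people to reach significance at all, so a rough practical expectation is 10 to 25. Even 200 testable genera would give about ten, twice the number of real effects. Water blanks and mixed batches cannot prevent this, since it arises from chance differences between the people sampled.

The table will therefore probably show most or all of the five butyrate producers lower in patients, mixed with a larger number of spurious differences in both directions. Roughly 15 to 30 genera may be flagged, resembling a broad community shift although most are false leads. Before choosing genera for follow-up, rare ones should be removed by a preset prevalence filter, Benjamini–Hochberg correction applied, and survivors ranked by effect size. Marked, consistent losses should sit near the top and can be confirmed by targeted qPCR.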